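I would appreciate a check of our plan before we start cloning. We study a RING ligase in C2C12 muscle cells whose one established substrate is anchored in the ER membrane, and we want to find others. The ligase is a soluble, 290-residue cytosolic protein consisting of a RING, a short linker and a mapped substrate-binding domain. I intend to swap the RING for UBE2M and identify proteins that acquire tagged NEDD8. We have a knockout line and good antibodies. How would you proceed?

Go ahead with your design. I would be wary of relying on a simple RING deletion if the ligase crossed the membrane several times. In that setting, the fusion can be expressed but barely active, and short cytosolic fragments may label much better. Your ligase is already small and soluble. The membrane anchor belongs to its substrate, and removing the RING leaves essentially just the binding domain, so there is no reason to begin with a truncation series.

1. **Make the fusion.** Replace the RING with UBE2M, leave the substrate-binding domain intact, and verify the plasmid by sequencing. Check that your antibody recognizes the retained portion.

2. **Set up the cells.** Express the fusion with His-biotin-tagged NEDD8 in the knockout line. Use unfused ligase for the baseline and UBE2M alone to reveal labeling that does not depend on your bait. Add a binding-defective fusion if your mapping suggests a suitable mutation.

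3. **Do the ordinary pilot.** Blot for the fusion and total NEDD8 conjugates, and check that the established ER substrate becomes modified. Move on when both activity signals are above baseline.

4. **Prepare the samples.** Grow independent replicates of the fusion and controls at the same stage of differentiation. Lyse under denaturing conditions that solubilize membrane proteins, then enrich on nickel resin followed by streptavidin.

5. **Read the mass spectrometry data.** Rank proteins by consistent enrichment over the controls, and look for your established substrate as a check on recovery. Treat the remainder as candidates, since binding partners can be labeled without being ubiquitination targets.

6. **Return to the normal ligase.** For the strongest candidates, test association of the endogenous proteins by co-immunoprecipitation and direct binding with purified proteins. Then change ligase levels and measure candidate ubiquitination under denaturing conditions.

You can order the construct as you have described it.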